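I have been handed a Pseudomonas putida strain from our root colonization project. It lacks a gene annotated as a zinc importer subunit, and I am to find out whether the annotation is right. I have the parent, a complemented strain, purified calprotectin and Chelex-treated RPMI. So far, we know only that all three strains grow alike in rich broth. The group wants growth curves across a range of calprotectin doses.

Above all, my main series needs 25 µM MnCl₂ in the final wells and no added zinc. Calprotectin captures both metals. If I leave both scarce, the parent will starve for manganese however good its zinc importer is, and a real difference between the strains could vanish.

I will give the treated RPMI 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄ as well. My doses will span 0–400 µg/mL. Is the manganese enough? Dividing 400 by 24 gives about 17 µM heterodimer, each holding one manganese, so some remains free.

Each well gets four parts medium and one part protein in 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. That brings calcium to about 0.7 mM for tight binding. Overnight cultures will go 1:20 into unsupplemented treated RPMI for an hour, then 1:50 into the plate.

My control series will receive neither metal, 25 µM zinc alone, or both. An uptake mutant should trail its parent with manganese alone and catch up with zinc. I cannot lean on rescue alone, since surplus zinc also fills the protein's manganese site.

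After looking over the raw curves, I will divide growth at 10–12 hours by that of the same strain in the same medium without protein. I will quote an IC50 only from a converged fit. Minimal zinc goes into the main series only if a strain cannot grow there without calprotectin. For confirmation, I will use 10–25 µM of the chelator TPEN in rich broth, with zinc rescue and the complemented strain.

Support for this design is narrow, and other labs' results are mixed, so I will pilot doses, timing and manganese tolerance in P. putida. These plates will not tell me about manganese uptake or calprotectin's overall potency.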